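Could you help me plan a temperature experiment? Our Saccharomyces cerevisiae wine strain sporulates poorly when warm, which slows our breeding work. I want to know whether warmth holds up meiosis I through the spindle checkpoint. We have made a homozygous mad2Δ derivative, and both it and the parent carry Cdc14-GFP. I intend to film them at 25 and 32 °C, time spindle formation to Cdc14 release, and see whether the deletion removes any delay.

Change the anaphase marker first. In meiosis I, mad2Δ and mad1Δ cells often release Cdc14 before their kinetochores split at metaphase. Your mutant could therefore appear to escape a delay before it has entered anaphase at all. It is also slower to reach metaphase, which a clock started at spindle formation may miss.

1. Build strains with Rec8-GFP and Mtw1-tdTomato. Bulk Rec8 loss still accompanies anaphase I in mad2Δ. Keep Cdc14-GFP in separate strains.
2. Add mad3Δ, or substitute it, since you only want the checkpoint removed. It shortens metaphase while preserving event order, although it has its own defect in chromosome association with the spindle.
3. Take pilot movies of each genotype at both temperatures. Confirm that Rec8 loss accompanies poleward separation, calibrate an intensity threshold, and fix one rule.
4. Record t0 when dispersed kinetochores recluster and t1 when that cluster divides in two.
5. Record t2 at the first frame of abrupt, sustained loss of bulk Rec8. Do not wait for it all to vanish, because pericentromeric Rec8 stays until meiosis II.
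6. Report t1 − t0, t2 − t1 and the total. A checkpoint delay should lengthen t2 − t1 in the warm parent and be reduced in both mutants. Do not credit the checkpoint with effects seen only in mad2Δ.
7. If you also film Cdc14, include the kinetochore marker and plot release time minus splitting time. Negative values show reversed order. Keep those cells, because dropping them biases the mutant sample.

If Rec8 cannot be tagged in this background, use the onset of sustained spindle elongation, validated against Rec8 in a companion strain, since attachment defects might alter spindle length.

The reversal's mechanism is unresolved, and its extent in warm wine yeast is unknown. Estimate the offset between Cdc14 release and Rec8 loss yourself, using splitting as the shared landmark.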